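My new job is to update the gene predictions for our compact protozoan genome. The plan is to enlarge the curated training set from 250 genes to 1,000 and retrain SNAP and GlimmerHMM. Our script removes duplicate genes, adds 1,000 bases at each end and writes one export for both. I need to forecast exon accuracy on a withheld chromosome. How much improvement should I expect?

What catches my eye is that two differently built programs will get identically prepared input. Equal treatment can leave one candidate near its best and the other far from it. I remember this from lung cell culture: give stem-cell-derived cells the supporting fibroblasts that primary cells require, and they start losing their identity, so the matched comparison sells them short.

My version of those fibroblasts is the added DNA. I couldn't deduce which program would mind, but SNAP can, for reasons unknown. With 1,000 genes, its exon sensitivity and specificity can be about ten points lower at 1,000 bases than at 250. GlimmerHMM stays level or improves a little. The evidence is narrow, but SNAP might end up no better than it would with our old genes and short flanks, and I would undervalue both the program and the curation.

So flank length may matter as much as all those extra genes, and I must tune it for each finder before promising a number. I'll set aside tuning genes, export the training set at 250, 500 and 1,000 bases, and train all six models. I'll count an exon as correct only when both boundaries match. Each program will keep its own best export, provided that the choice survives resampling, and then I'll score the withheld chromosome once.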